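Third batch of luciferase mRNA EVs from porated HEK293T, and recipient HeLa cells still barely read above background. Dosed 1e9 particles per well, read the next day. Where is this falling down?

My best bet is that the EVs carry too little intact mRNA. Passive loading often gives less than one copy per thousand particles, and only a small fraction escapes the endosome, so 1e9 particles can be a tiny dose.

The quickest test is RT-qPCR on an existing batch against a standard curve, after RNase with and without Triton. Include DNase and no-RT controls if you porated plasmid. Alongside that, lipofect HeLa with a dilution series of luciferase mRNA, from 100 ng down to 1 pg, which is roughly a million copies. The results separate four causes, likeliest first.

- Few protected copies mean poor loading. Confirm that the producers are bright and over 80% viable, then check your harvest window. After plasmid nanoelectroporation, EV mRNA can peak around 8 hours and fall while expression and secretion stay high, so discarding early medium or collecting too long can weaken a batch. Your cells and device may differ, so collect and replace the medium at 4, 8, 12, 16 and 24 hours, and compare total copies and copies per particle. Collect without serum and purify by size exclusion, since debris and serum particles inflate counts.

- Plenty of copies could still be fragments, which short amplicons also detect. Check by full-length RT-PCR from oligo(dT) cDNA, and try earlier harvests and fresh EVs.

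- If intact copies are plentiful and the same number works by lipofection, delivery is failing. Coexpress VSV-G in the producers, as a rescue points to entry or endosomal escape.

- If even 100 ng reads poorly, fix the assay with fresh substrate that matches your luciferase, white plates and a small lysis volume.

Next time, dose 1e9, 1e10 and, if yield allows, 1e11 particles in a 96-well plate, and read at 6 and 24 hours, since firefly signal can peak early. Include cycloheximide wells, because EVs also carry luciferase protein and only the signal that the drug removes reflects new translation.

If loading stays low, switch to NanoLuc for sensitivity and add active packaging, such as CD63 fused to L7Ae with C/D boxes in the 3' UTR. I'd hold off on batch four until you have the copy number.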